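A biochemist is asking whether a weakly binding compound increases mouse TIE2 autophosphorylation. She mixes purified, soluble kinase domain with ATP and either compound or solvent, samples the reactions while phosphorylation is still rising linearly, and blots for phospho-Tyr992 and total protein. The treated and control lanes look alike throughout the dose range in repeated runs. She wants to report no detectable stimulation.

The kinase is in a well-mixed solution. To see why that matters, split baseline signal into a responsive fraction f and a remainder, 1 − f. Stimulating the first k-fold gives fk + (1 − f), or 1 + f(k − 1). In monolayers given weak angiopoietins, only junctional receptor may respond, making f small and requiring junctional phospho/total imaging. Here all the enzyme is equally exposed, so f is effectively 1 and the expression reduces to k. She should normalize phospho to total bands, compare with solvent, and report no detectable stimulation at these doses.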